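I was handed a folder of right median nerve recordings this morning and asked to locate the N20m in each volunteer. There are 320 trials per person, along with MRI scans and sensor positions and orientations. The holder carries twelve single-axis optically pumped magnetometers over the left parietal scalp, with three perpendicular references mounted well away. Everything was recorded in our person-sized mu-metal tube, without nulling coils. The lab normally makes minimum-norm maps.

A tight cluster in a purely passive shield is what catches my eye. Plenty of interference may outlast reference regression, which argues for homogeneous field correction. Yet the brain's field is partly uniform over this patch too, so I could lose half my sensor amplitude. I mustn't reject the correction for that. Noise may drop by more, and leaving it in could pull the maximum away from its generator.

I'll notch the mains, filter to 3–150 Hz and remove bad channels first, since the projection would spread their noise. Next I'll regress the references from every scalp channel.

Stacking the n unit orientations gives me an n × 3 matrix N, and I'll multiply the data by M = I − N pinv(N). First order costs three dimensions, whereas second order would cost eight, which I can't spare. My lead field must become ML so that the model knows what was removed. Then I'll epoch, estimate covariances and invert at rank n − 3.

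The evidence for this approach is narrow, so I need an uncorrected run with matching channels and trials. For each, I'll calculate sensor and source SNR as |peak mean − baseline mean| / baseline standard deviation, taking 3 ms at the N20m and a baseline of −200 to −100 ms. I'll keep the correction if SNR improves across people and the maximum sits near the central sulcus. Ideally I'll choose on some trials and report on the others.

Two checks remain. Nearly parallel sensors seeing only one field lobe could lose too much, so I'll see whether ‖Ml‖/‖l‖ for the hand area's lead field l exceeds the fraction of baseline noise retained. I'll also map each location's lead-field norm and distrust peaks where it is low, especially at the array's edge. If we ever switch to a beamformer, I'll retest, because the gain might vanish.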